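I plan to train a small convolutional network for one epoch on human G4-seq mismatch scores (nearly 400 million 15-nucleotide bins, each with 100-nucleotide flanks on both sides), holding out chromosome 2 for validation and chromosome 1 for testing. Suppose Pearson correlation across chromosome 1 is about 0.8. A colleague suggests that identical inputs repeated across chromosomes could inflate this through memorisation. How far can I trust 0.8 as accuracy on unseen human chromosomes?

G4-seq measures the base-calling errors that appear when a folded quadruplex stalls the sequencing polymerase. Because the template is purified DNA, the signal depends mainly on local sequence, and the same rules should apply on every chromosome.

Your colleague is right that segmental duplications, young transposons and tandem repeats will supply some identical inputs. But each input is 215 nucleotides long, and most human repeats have diverged too far to match over that length. At 10% divergence, two copies differ at about 20 positions. Exact cross-chromosome matches are likely to be roughly a few percent of scored bins at most. A small network making one pass through hundreds of millions of examples also has little capacity to store individual loci. It could learn abundant repeat families, but these occur on any unseen human chromosome, so that is useful prediction for your purpose.

Imagine that it learned no general rules and only memorised. Perfect recall of 3% of bins with typical variance, with the mean predicted elsewhere, would give a correlation of about 0.17. To reach 0.8, those bins would need to carry about 64% of the score variance, which is implausible given how widely quadruplex motifs occur in unique sequence. Removing a perfectly predicted 3% from your result would lower it only to about 0.79.

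The readout also includes ordinary sequencing errors associated with GC content and homopolymers, which the network could learn. These should generally be small beside strong stalling signals, and they affect the structural interpretation rather than your accuracy at predicting the score.

You can therefore trust about 0.8 as the correlation to expect on unseen human chromosomes under the same assay conditions. Rescoring chromosome 1 without windows that match training inputs, including reverse complements, would answer your colleague cheaply, and I would expect a change of roughly 0.01 or less.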